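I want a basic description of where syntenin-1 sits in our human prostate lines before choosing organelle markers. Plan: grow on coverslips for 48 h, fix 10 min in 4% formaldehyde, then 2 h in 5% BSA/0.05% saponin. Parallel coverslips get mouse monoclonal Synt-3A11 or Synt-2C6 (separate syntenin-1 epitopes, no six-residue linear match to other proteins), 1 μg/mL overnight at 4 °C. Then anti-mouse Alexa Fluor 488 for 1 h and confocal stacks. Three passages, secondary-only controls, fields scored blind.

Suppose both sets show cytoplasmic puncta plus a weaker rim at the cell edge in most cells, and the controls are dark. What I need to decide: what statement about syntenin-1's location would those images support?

The dark secondary-only controls show that the signal depends on the primary antibodies, with little contribution from autofluorescence or stray secondary binding. Seeing the pattern in most cells over three passages, scored blind, makes it a reproducible feature of these cultures.

Those controls do not establish what the primaries bind, so could the staining belong to another protein? For one monoclonal alone, that would be a real possibility. Here, two antibodies against separate epitopes give the same two-part pattern on separate coverslips. To mislead, both would have to recognise the same wrong protein, or each would have to find a different one with a matching distribution. Neither epitope has a short linear match elsewhere, and although that does not exclude a look-alike folded surface, two such accidents producing both puncta and a rim are unlikely. The pattern also suits a PDZ adaptor that binds syndecans and other membrane proteins at endosomes and the plasma membrane. It is reasonable to attribute the shared staining to syntenin-1.

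Naming the puncta is the job of the next experiment, for which CD63, EEA1 and a plasma membrane marker would be sensible choices.

The images support this statement: in these prostate lines, under these culture and fixation conditions, syntenin-1 is found mainly in cytoplasmic puncta, with a weaker pool at the cell periphery, as detected by two antibodies to separate epitopes.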